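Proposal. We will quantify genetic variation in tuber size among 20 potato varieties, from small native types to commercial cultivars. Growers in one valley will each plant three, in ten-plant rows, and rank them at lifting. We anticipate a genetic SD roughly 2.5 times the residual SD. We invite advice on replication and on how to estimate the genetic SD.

Review. You are asking ordinal data to describe differences much larger than the noise. An entry that is hardly ever beaten could be moderately or enormously ahead, and an analysis that favours precise estimates will barely count it. The same holds for habitual losers. Your largest and smallest potatoes would thus fade from the calculation, making the collection seem more uniform than it is.

I suggest a Thurstonian fit, followed by REML weighted by inverse quasi-variances, but this tends to underestimate genetic SD at your ratio unless replication is generous. Thirty farms per variety generally serve below two, whereas you may need over 100. Settle the number by simulating both stages at 2.5 and above. Afterwards, plot quasi-variances against means. If the tails explode, retain those varieties, and either add farms or report only the order.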